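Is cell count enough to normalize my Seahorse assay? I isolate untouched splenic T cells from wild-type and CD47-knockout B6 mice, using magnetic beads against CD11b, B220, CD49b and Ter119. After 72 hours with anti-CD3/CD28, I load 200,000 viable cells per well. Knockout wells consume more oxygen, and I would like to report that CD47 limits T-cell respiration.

Equal counts are only enough if you are counting the same kinds of cells. Your beads miss immature NK cells that have no CD49b, CD11b or B220. Knockout spleens are richer in these, and they multiply during stimulation, probably on IL-2 from the T cells, with knockout NK cells dividing more. The analyzer adds their respiration to everything else in the well.

Take aliquots of both genotypes after isolation and on assay day. Block Fc receptors and stain for viability, CD3, CD4, CD8 and NK1.1, placing the NK gate with whole spleen. Compare CD3−CD4−CD8−NK1.1+ events as a percentage of live singlets. A DX5 stain would falsely reassure you, because it detects CD49b.

You cannot gate an oxygen trace, and dividing it by T-cell purity still credits NK respiration to T cells. If carryover differs, repeat with sorted CD4+ and CD8+ cells, or add anti-NK1.1 to both depletions, accepting the loss of NKT cells. These fixes have not been validated for this problem, so recheck purity. Attribute the extra respiration to T cells only if it persists.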